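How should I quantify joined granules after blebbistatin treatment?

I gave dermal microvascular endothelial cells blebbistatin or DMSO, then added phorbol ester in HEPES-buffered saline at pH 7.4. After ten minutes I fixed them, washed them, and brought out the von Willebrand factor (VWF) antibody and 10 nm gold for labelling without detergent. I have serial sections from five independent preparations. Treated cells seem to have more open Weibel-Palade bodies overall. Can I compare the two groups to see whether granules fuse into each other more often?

Yes, the ordinary two-group comparison suits your experiment.

The thing to check in this assay is when the antibody went on. If living cells secrete into anti-VWF antibody, it traps their cargo. Combined with a treatment that also slows release, this can produce much more cumulative fusion, probably because membrane retrieval stalls, even while the controls look normal. Such experiments need repeating with and without antibody. Your cells were already fixed when you labelled them, so that interaction cannot have occurred.

Go ahead as follows.

1. Have a colleague code the grids, and choose cells by a rule set beforehand, so that striking clusters do not attract extra attention.
2. Identify fused granules by gold on their VWF. Because you used no detergent, the label marks cargo accessible from outside.
3. Follow each fused granule through the series and record whether its membrane clearly touches another granule. Apply one rule for incomplete series to both groups.
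4. For each preparation and condition, divide the number with a contact by the total number of fused granules scored. This matters most in your case, because more open granules could give more contacts without any change in the proportion.
5. Subtract the DMSO fraction from the blebbistatin fraction within each preparation. Report the mean of the five differences with a 95% confidence interval, and show the individual pairs. Granules from one dish are not independent replicates.

If the fraction rises, you can attribute that to the treatment under your conditions. It would not by itself show that myosin selects fusion partners, since the drug could impair release or retrieval. If the fraction stays level despite more open granules, there is no contradiction, as fused granules can linger without joining. In either case, state that membrane contact is a proxy for fusion.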